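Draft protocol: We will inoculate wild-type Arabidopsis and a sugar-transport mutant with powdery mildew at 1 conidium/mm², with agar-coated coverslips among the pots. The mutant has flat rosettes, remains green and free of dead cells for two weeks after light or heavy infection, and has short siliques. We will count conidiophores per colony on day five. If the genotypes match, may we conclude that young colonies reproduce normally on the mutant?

Comments: Uneven spore delivery is the familiar concern, and the coverslips already check for it. A negative result from one early harvest raises another question, since a defence that is merely slow can be recorded as lacking. Mutants with delayed necrosis can look susceptible in this very assay, yet resistant a week after heavy inoculation, probably because tissue death has then had time to restrict the fungus.

That explanation needs tissue that eventually yellows or dies, and this mutant shows neither at either dose. Matching counts would support your conclusion, within their precision. Proceed as drafted:

1. Inoculate both genotypes together at about three weeks old.
2. Stain with trypan blue on day five and count conidiophores on isolated colonies.
3. Repeat independently, and report the difference with its confidence interval, using plants as replicates.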